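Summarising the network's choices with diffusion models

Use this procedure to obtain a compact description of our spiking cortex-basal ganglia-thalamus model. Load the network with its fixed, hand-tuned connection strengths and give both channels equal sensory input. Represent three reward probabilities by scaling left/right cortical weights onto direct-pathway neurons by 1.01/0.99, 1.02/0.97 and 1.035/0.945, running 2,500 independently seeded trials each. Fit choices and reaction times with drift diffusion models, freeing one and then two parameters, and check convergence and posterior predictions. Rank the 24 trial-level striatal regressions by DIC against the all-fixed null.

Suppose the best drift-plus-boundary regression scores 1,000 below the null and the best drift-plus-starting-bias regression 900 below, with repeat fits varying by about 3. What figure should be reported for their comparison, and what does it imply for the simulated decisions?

Both regressions are fitted to the same trials and scored against the same null, so the null cancels: −1,000 − (−900) = −100. Lower DIC indicates a better fit after allowing for complexity. A gap of 100 is far beyond both the usual guideline of about 10 and the refitting variation of about 3.

Different hand-tuned connection strengths might favour a different mapping. That would matter for a claim about all such circuits or about real brains, but the aim here is to summarise this particular network. Its fixed weights are part of the thing being described, so they do not weaken the comparison.

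Report a DIC difference of 100 in favour of the drift-plus-boundary regression. Among the models tested, this network's decisions are best described by striatal activity tracking the rate of evidence accumulation and the amount of evidence required to commit, with decisively less support for pairing drift with a shift in starting point.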